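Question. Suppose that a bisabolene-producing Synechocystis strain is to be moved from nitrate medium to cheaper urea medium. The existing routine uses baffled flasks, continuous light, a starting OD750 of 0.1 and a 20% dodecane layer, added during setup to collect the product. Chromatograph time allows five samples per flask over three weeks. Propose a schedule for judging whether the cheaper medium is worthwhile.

Model answer. The routine carries a finding of no effect, that the solvent does no harm, into new nutritional conditions. Responses that are absent in comfortable cells can emerge when their circumstances change. Macrophages, for example, rarely fuse with lymph-vessel cells in serum-rich medium, but appear to do so much more without serum, possibly because withdrawal mimics tissue stress.

Here the hidden response could be solvent sensitivity. In another cyanobacterium, Cyanothece PCC 7425, dodecane is nearly harmless on nitrate but inhibits dilute urea cultures, for unknown reasons. That is only grounds for suspicion in Synechocystis, but if it holds, urea would be blamed for a partly avoidable loss.

An early overlay can sacrifice more product than it catches, so I would schedule a fresh tolerance test first. Triplicate flasks would receive dodecane at inoculation, at 72 hours or never, on each medium at equal nitrogen. I would sample overlays on days 4, 7, 11, 16 and 21, and compare growth with the solvent-free controls. If immediate addition inhibits growth, I would adopt the delay, provided that it recovers more total bisabolene per culture volume.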